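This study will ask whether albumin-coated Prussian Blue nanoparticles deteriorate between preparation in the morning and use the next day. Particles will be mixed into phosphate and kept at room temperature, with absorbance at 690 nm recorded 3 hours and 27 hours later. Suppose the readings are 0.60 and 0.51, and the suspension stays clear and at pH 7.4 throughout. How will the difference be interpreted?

The decline will be interpreted as degradation. Absorbance overstates breakdown when a comparison spans the transfer from mildly acidic water to pH 7.4 phosphate, where an acid-base change lowers the band within seconds. Both readings here come from the same buffer at the same pH, and the earlier one falls three hours after that change has finished. The ordinary ratio therefore applies without adjustment. For the supposed values, 100 × 0.51 / 0.60 gives 85% remaining, and we will report a 15% loss of absorbance to degradation between hours 3 and 27.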